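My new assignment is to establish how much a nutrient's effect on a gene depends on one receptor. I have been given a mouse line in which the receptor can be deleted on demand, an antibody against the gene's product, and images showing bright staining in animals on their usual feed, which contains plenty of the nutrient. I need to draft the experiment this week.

That bright staining tells me induction has already happened. If I delete now, expression could persist for weeks and make the receptor seem dispensable. So I'll withhold the nutrient, confirm that the target is low, delete the receptor, and only then restore the nutrient. Controls get the same schedule, and refeeding should recover their signal, which I'll check. Keeping some animals of both genotypes depleted gives me baselines for measuring each rise. One minus the ratio of knockout rise to control rise then tells me how far induction needs the receptor.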